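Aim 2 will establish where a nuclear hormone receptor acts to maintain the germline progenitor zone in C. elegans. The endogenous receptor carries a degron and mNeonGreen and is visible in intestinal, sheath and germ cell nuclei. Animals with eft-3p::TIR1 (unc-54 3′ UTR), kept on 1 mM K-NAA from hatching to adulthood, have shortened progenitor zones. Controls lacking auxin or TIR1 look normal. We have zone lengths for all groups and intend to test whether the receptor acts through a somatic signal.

The receptor is present in germ cells during prolonged auxin exposure. Under these conditions, nominally somatic eft-3p::TIR1 can deplete germline protein, which could explain the short zones despite normal controls. Evidence comes from one target and other labs' results are mixed, so we will check directly.

1. For every driver, with and without auxin, we will image germ cells at our experimental dose, duration and stage. An independent germline marker will locate the gonad's middle plane, where we will average three distal regions.

2. The fraction remaining will be (test − background)/(reference − background). Background animals carry driver and marker but no tag. Reference animals carry the tag without TIR1.

3. We will compare germline depletion (sun-1p) with intestinal (ges-1p) and sheath (lim-7p) depletion, then cross-check using germline-restricted versus whole-animal RNAi.

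We will claim non-autonomy only if somatic depletion shortens the zone while germline receptor is preserved. A sun-1p phenotype will indicate a germline role. Normal zones after equally deep or deeper sun-1p depletion will show that germline loss alone is insufficient.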